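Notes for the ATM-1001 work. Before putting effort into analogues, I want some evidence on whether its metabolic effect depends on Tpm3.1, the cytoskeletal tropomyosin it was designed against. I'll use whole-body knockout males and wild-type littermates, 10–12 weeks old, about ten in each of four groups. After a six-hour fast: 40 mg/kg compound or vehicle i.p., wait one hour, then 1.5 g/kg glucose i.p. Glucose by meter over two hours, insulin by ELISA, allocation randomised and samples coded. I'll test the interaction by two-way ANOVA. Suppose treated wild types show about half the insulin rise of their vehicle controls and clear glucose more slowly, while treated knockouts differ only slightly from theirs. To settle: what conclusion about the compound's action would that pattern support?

Let's draw the two drug-minus-vehicle differences, one for each genotype. If the compound acts through Tpm3.1, removing that protein should shrink its effect, whereas an independent action should persist. The interaction term tests exactly this, so we want its estimate and confidence interval to show a smaller effect in knockouts.

Could the knockouts simply see less drug? To lose most of the response, they would probably need substantially lower exposure, roughly severalfold unless we are on a steep part of the dose-response curve. These are littermates dosed by weight and challenged only an hour after intraperitoneal injection. Losing a cytoskeletal tropomyosin gives us no particular reason to expect that large a change in absorption or metabolism. Plasma drug levels would be a useful addition, but this is an unlikely explanation.

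We should also ask whether knockouts have room to respond. If their insulin rise were already close to zero, any inhibitor would look inactive. Our vehicle groups show this directly, and nothing described suggests such a floor. A moderately different baseline would not spoil the comparison, provided that the drug effect shrinks in proportional as well as absolute terms.

With a convincing interaction, the pattern supports the conclusion that ATM-1001's suppression of the insulin response and impairment of glucose clearance depend largely on Tpm3.1, as expected for an on-target action. The small residual could be noise or a minor off-target effect. A whole-body knockout does not identify the responsible tissue or prove direct binding, although reduced beta-cell secretion is the natural working explanation. This is reasonable evidence on which to proceed with analogues, bearing in mind that those retaining Tpm3.1 activity and similar tissue access will probably retain the metabolic effect.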